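Can a correlation change when nothing has moved? I've been reading that in super-resolution microscopy a scarce protein shows up as faint, scattered dots. That noise probably drags down its correlation with a membrane marker, so making more protein can look like better colocalisation. The general point is that a score can follow a quantity nobody meant to measure.

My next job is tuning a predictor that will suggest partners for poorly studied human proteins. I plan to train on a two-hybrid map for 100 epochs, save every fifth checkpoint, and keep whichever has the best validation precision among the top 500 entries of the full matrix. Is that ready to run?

Not yet, because checkpoints can differ in more than skill, just as cells differ in more than protein location. Precision is my correlation, and the share of self-pairs is my abundance. Proteins bind themselves at a far higher rate than they bind a random other protein. If training drifts towards the diagonal, precision can climb while partner finding stalls, and I'd keep the wrong checkpoint.

Better signal won't help me, since these hits are real. I'll log the self-pair count in every top list. Then I'll mask the diagonal and training pairs, drop self-interactions from the validation positives, and select on a new top 500. Homodimer performance gets its own curve.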